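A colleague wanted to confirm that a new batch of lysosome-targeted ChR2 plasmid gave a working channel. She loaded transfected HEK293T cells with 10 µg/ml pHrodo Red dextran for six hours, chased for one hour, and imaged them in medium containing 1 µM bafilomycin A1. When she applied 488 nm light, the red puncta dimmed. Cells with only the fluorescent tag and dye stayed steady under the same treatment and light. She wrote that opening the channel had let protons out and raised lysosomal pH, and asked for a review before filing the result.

Her interpretation is sound. Proton permeability is a misleading guide to ChR2 when V-ATPase is running, because illumination then acidifies lysosomes, possibly by relieving the voltage that restrains the pump. Her medium contained bafilomycin A1, which blocks V-ATPase. With pumping stopped, opening the channel should let the remaining proton gradient run down, just as she says. She has no reason to change opsins.

She can finish the analysis in the ordinary way.

1. Record the loading and chase times, the drug exposure and the illumination settings. Her choice of pHrodo Red was appropriate, since the blue light needed to image pHluorin would have opened the channel during the baseline.
2. Outline the labelled lysosomes and subtract background from each frame.
3. Divide each corrected value by the mean before stimulation, and plot the resulting F/F0 against time. Because pHrodo is brighter in acid, a downward trace means that pH has risen.
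4. Plot the tag-only cells on the same axes. They received the same drug and light, so their steady signal argues against bleaching or drug-induced drift as the cause of the dimming.
5. Repeat with independent transfections, and adopt the lowest laser power that gives a clear fall while the controls hold steady.
6. Describe the change as relative fluorescence. A figure in pH units would require calibration, and these traces do not establish how long the shift persists.

Her notebook can state that the new plasmid produces a functional channel that raises lysosomal pH on illumination in bafilomycin-treated HEK293T cells. The treatment belongs in that sentence because the direction depends on it. Evidence from other cell types is lacking, so anyone taking the plasmid into another line should repeat the dye measurement there. For the question she asked, the result can be filed as she read it.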